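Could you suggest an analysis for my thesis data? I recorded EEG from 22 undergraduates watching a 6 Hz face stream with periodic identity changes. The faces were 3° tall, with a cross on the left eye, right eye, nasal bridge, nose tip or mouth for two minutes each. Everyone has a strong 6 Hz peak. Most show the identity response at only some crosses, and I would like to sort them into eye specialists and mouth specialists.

Record again with larger faces before sorting anyone. At 3°, identity responses sit near threshold, so noise alone can make a person pass at one cross and fail at another. Expect only about a seventh of adults to pass at all five. Your 6 Hz peaks confirm visual synchronization, which survives even when faces are too small for dependable identity measurement.

Use a height of about 6.7°, where detection stops improving much, and retain all five crosses. Then count how many students have a significant identity response (z > 1.64) throughout. Roughly two thirds is realistic. If most still fail somewhere, postpone the classification and try longer recordings.

Once detection is adequate, compare baseline-corrected amplitudes. Find each student's median across crosses, take the median of the absolute deviations from it, and multiply that by 1.4826. Flag a cross only if it exceeds the student's median by 2.5 times this scaled deviation. Call someone a specialist only when the same preference returns in another session.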